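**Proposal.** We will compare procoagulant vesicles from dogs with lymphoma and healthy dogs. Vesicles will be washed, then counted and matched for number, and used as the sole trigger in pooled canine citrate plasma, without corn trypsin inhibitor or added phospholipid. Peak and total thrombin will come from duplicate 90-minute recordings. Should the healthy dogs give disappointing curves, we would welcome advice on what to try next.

**Review.** Uneven losses during washing would be most readers' concern, but you match the counts afterwards.

My concern is that a feeble stimulus must work through a mixture equipped to suppress it. In such assays the weakest samples respond late and erratically, and may still be responding when recording stops. The measurement fails selectively at the low end.

In human plasma, tissue factor pathway inhibitor (TFPI) does this to washed vesicles. Dogs have TFPI too, so I suspect the same, although that needs checking. Your healthy animals would then lack total thrombin values, and their peaks would be overestimated, because the correction for thrombin bound to alpha-2-macroglobulin needs a finished curve. A real effect of lymphoma could be understated.

Your two omissions help preserve the vesicle signal, but leave this inhibitor working. I would try blocking it next. First establish that your antibody inhibits canine TFPI, since an anti-human reagent may not. Incubate the plasma with it for 15 minutes at 37°C, titrating around the human starting dose of 100 µg/mL, and treat the calibrator plasma identically. Draw the pool into tubes selected for low contact activation, discarding the first tube, so that the disinhibited plasma is less likely to fire unprompted. Adopt the change if healthy-dog curves finish, duplicates tighten and treated blanks stay flat for all 90 minutes.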